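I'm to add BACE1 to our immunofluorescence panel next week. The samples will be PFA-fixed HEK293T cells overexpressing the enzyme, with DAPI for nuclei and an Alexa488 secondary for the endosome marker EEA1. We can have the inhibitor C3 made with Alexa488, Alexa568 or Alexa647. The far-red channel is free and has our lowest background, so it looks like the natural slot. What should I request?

The dye helps determine how tightly C3 binds, even from a solvent-exposed position. With Alexa488 or Alexa568, it is over 100 times more potent than with Alexa647. The far-red conjugate also fails on PFA-fixed cells despite staining live ones, so that quiet channel would gain me nothing.

I should fit the panel around the probe. I'll move EEA1 to an Alexa647 secondary and request Alexa488-C3. After 15 minutes in 4% PFA and three PBS washes, I'll start with 100 nM probe for 15 minutes at room temperature.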